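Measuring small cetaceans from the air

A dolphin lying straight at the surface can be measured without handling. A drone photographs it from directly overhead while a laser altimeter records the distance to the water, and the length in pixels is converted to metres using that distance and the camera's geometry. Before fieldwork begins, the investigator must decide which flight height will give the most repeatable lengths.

With a 25 mm lens on a Micro Four Thirds camera, begin near 45 m. Descending adds detail, but makes any height error a larger fraction of the height, and therefore of the calculated length. Over water, an altimeter rated at 0.1 m may effectively err by 0.3–0.4 m, outweighing pixel and posture errors. Expect lengths from 40–50 m to be two to three times as precise as those from 16 m, with much the same mean accuracy. The evidence for this ratio is limited, so verify it by hovering repeatedly over a known length at several heights.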